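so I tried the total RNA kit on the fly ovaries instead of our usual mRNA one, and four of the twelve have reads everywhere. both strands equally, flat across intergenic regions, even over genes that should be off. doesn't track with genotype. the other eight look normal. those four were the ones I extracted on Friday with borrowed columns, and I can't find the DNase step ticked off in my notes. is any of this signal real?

That flat signal is almost certainly genomic DNA. It covers both strands equally, ignores gene boundaries, and fits the missing DNase step. Your usual poly(A) selection removes most DNA, whereas rRNA depletion lets it through. The real RNA signal is still there, but you can't trust weak, antisense or intergenic expression in those four.

1. Confirm it by running no-RT qPCR on leftover RNA from the four and a couple of good samples, using intergenic or within-exon primers. The Friday samples should come up several cycles earlier.
2. Treat the RNA in solution, for example with 2 U TURBO DNase for up to 10 µg in 50 µl, for 30 minutes at 37°C, then column purify. Avoid heat inactivation, which can damage RNA.
3. Repeat the qPCR on a housekeeping exon. Aim for no-RT reactions that are negative or at least ten cycles behind the RT reactions.
4. Remake the four libraries, ideally alongside one good sample to check for a batch effect. If no RNA remains, dissect fresh ovaries.

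Meanwhile, analyse the clean eight if each genotype is still replicated. If remaking is impossible, use the four only for genes well above the intergenic background, include batch in the model, and check that your conclusions hold without them.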